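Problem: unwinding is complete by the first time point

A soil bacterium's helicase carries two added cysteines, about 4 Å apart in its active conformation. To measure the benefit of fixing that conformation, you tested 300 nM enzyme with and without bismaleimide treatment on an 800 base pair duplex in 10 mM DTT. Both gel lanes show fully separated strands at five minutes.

Assume that the untreated enzyme has locked itself through a disulfide, which 10 mM DTT may leave intact. Use less enzyme and sample within the first minute, but also establish a truly unlocked control. Run both preparations and wild type in 0, 10, 25, 50, 100 and 150 mM fresh DTT. Because the chemical bridge resists reduction, selective loss of untreated activity signals unlocking. Hold both preparations at the lowest concentration where their activity ratio plateaus. This explanation rests on limited evidence, so verify it on a nonreducing gel with oxidized and reduced standards.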